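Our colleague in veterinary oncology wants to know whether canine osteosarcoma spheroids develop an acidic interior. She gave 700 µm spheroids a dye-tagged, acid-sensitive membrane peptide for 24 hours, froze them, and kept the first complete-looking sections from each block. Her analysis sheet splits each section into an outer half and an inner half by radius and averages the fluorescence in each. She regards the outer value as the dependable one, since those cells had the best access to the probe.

Access is a poor guide to the final signal from a pH-low insertion peptide (pHLIP). Over a day, retention in acidic tissue outweighs limited penetration, probably because even partial insertion keeps adding peptide that stays put. She should expect moderate adsorption in the outer 50 µm, a trough at roughly 50-100 µm, and a core much brighter than the rim. Her early sections may miss that core, and her two averages would hide the trough. I recommend repeating the work as follows.

1. Use spheroids of at least about 500 µm, so that they can acidify. Check that necrosis is minimal, because it can interfere with labeling.
2. Incubate them intact with 2 µM fluorescent pHLIP variant 3 for 24 hours. Treat a parallel set with K-pHLIP, a control that cannot undergo acid-driven insertion.
3. Wash them, fix in 4% paraformaldehyde, and collect 5 µm cryosections at the equator.
4. Subtract background and plot intensity against distance from the surface in 20 µm bins.
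5. If the peptides carry different dyes, scale the control at the rim and subtract it: S(d) = P(d) − K(d) × P(rim)/K(rim). Here P and K are the probe and control intensities, and d is depth.
6. Call the tissue acidic where the probe rises past the trough without a matching rise in the control. Confirm that only the active peptide labels the core.

If the center is dim, she should vary both incubation time and spheroid size. Improvement with time points toward delivery, while labeling that appears only in larger spheroids points toward weak acidification.

The three zones are known from one colorectal cancer line, so her own curves must establish whether and where they occur in canine cells. She can then report an acidic compartment, although she cannot give its pH without a separate calibration.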